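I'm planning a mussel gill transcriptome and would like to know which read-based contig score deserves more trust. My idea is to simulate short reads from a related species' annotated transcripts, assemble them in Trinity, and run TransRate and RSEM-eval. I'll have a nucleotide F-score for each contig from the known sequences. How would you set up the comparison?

Above all, compare the tools twice, with the bottom-scored contigs included and with them left out. Accurate contigs can receive bottom scores, and a large bottom group of mixed accuracy can shift a rank correlation, so one overall figure may give you a fragile winner. An actual reversal is known for default SOAPdenovo-Trans assemblies of simulated reads. For Trinity it is a risk to check, with no assumed size or direction.

Find the group by plotting each score against F-score. A reasonable first definition is TransRate's lowest possible value or an RSEM-eval value no greater than zero, but confirm it on your plots. Take Spearman correlations on the complete set, then on the contigs that neither tool flags. Give your definition, the counts and a paired bootstrap interval for each between-tool difference. Never quote only the reduced set, since the scores themselves selected it.

If the group is tiny, or the reference shows it to be truly inaccurate, use the complete-set result. Do likewise if ranking and gap stay put. Otherwise present both and say that the choice of scorer hinges on those contigs.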